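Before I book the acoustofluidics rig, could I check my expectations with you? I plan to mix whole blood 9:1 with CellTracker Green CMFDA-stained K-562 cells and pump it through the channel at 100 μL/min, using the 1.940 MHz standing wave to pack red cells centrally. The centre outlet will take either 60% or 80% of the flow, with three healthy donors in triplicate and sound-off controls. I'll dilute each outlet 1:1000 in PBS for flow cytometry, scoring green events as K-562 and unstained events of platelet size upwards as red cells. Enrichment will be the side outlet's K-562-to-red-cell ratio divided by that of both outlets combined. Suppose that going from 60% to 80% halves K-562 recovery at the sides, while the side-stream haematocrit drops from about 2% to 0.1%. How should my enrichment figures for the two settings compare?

An unstained gate starting at platelet size counts platelets as well as red cells. Platelets are small, respond weakly to the acoustic field and largely remain in the plasma flowing to the sides. Even a side stream with no red cells would therefore give roughly 300,000 supposed red cells per microlitre before dilution. Leukocytes add comparatively few.

That background matters once red cells become similarly scarce. At about 90 fL per cell, 2% haematocrit is roughly 220,000 red cells per microlitre, and 0.1% is 11,000. The unstained count thus falls only from about 520,000 to 310,000.

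Halving K-562 recovery while halving side flow, from 40% to 20%, leaves their concentration unchanged. The combined-outlet ratio also stays constant, so true enrichment over red cells improves twentyfold.

The measured enrichment at 80%, however, will be only roughly 1.5 to 2 times that at 60%, depending on donor platelet counts. Both figures will be underestimates, and the 80% setting will misleadingly appear to sacrifice half the recovery for little gain. Red cells should be identified with CD235a, or platelets excluded with CD41 or a validated scatter gate, and platelet carry-over reported separately. Sound-off controls will not expose the error because red cells dominate those samples.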